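# Prompting can raise reported modern contraceptive use

When a survey measures current contraceptive use with an open question, describing and asking about each method afterward can raise reported modern use as well as traditional use. Among women at selected sites in DRC, Ghana, Kenya and Nigeria, reported modern prevalence usually rises by a few percentage points, and sometimes by more than ten. Even implant and injectable reports can roughly double. Prompting only for traditional methods would miss this. Results differ between labs, and some find no modern gain, so check it in your setting.

## Why it happens

One possible explanation is that real users stay silent at first: an old implant may not feel like current use, and covert use may take trust to disclose. Alternatively, prompts may draw false reports through agreeableness, recall of past use or interviewer effects.

Which type gains more can depend on the counting rule. Most-effective-method coding favors modern gains, because women reporting both types count only as modern users. When every method counts, the modern lead can vanish or reverse.

## What to do

1. In a local pilot, start by asking, "Between now and the last one month, did you or your partner do anything or try in any way to delay or avoid getting pregnant?"
2. Describe in detail and ask about every method not volunteered. Ask everyone, including women who denied use. Allow extra interview time.
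3. Record spontaneous and prompted answers separately.
4. Tabulate modern-only, traditional-only, concurrent use and nonuse, and report both counting rules. Here, traditional means withdrawal and periodic abstinence; lactational amenorrhea and standard days count as modern.
5. With consent, check prompt-only implant and injectable reports against clinic records, using spontaneous reports as the benchmark. Similar confirmation rates point to real missed use of those two methods. Much lower rates suggest overreporting, though covert use may be harder to confirm.

## How far it reaches

Don't assume that these gains carry over to national samples, other regions, men or standard Demographic and Health Survey wording.

## When the usual approach is right

The open question can capture nearly all reported modern use, as it does at the Kenyan sites, while still missing much reported traditional use. Most-effective-method coding is enough if you need only total or modern prevalence.

## The decision

If your pilot shows little modern gain and you need only modern prevalence, prompts add little. If it shows a gain that survives your checks, prompt for every method and publish both estimates, without treating the prompted one as the true value.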